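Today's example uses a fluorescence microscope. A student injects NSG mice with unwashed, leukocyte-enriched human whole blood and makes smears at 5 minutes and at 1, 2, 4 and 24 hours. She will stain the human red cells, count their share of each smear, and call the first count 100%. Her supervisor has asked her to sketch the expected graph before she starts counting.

Draw the line climbing above 100% over 2–4 hours, then falling to very little by 24 hours. You will be tempted to draw a dip with partial recovery, but that dip happened before her first smear. By 5 minutes, many human cells are already sequestered, so she is dividing by a trough, and their apparent return lifts later counts above it. Trust the direction more than the height, because the evidence is limited. To see the dip herself, she should make closely spaced smears starting at 1 minute.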